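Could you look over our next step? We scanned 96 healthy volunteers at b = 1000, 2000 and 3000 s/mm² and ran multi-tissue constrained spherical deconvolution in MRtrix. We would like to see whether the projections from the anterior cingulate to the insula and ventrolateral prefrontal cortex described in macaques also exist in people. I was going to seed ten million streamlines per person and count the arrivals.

Divide each direction's amplitude by its across-subject standard deviation in the deep frontal crossing region, if a pilot run shows few lateral routes. Large anterior–posterior bundles there pull streamlines away, and extra seeds leave that bias intact. Compute the deviations per voxel and direction after aligning positions and orientations, divide in native space, refit spherical harmonics, and retrack identically. Weak, consistent orientations then compete better. This is untested with multi-tissue deconvolution, and your higher b-value may reduce the need, so report both versions and check that gains are selective rather than uniform.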